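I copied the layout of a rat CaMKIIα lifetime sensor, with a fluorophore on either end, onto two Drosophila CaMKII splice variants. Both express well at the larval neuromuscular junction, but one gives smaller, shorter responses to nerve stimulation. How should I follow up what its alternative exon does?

First establish that both sensors form holoenzymes. This layout preserves mammalian α assembly yet appears to disrupt β in lysate, so your variants could also differ. Because neighbouring subunits phosphorylate each other to sustain activity, poor assembly could mimic an exon effect, even after normalization.

Run lysates on a Superose 6 size-exclusion column with fluorescence detection, alongside singly tagged versions of each variant. Later peaks indicate smaller species, so exclude cleavage by denaturing gel. If assembly is poor, revise the linkers, then size and image again. A difference that vanishes points to an artefact.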